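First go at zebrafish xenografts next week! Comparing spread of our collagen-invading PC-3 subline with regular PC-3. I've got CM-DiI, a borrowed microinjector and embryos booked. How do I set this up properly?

Inject dechorionated, tricaine-anesthetized embryos at 48 hours post-fertilization in the perivitelline space, which tests invasion. Use the duct of Cuvier instead for extravasation.

Label both lines with 2 µM CM-DiI for five minutes at 37 °C, then 15 on ice. Wash twice, strain and resuspend at 50 million/mL in PBS with 2% PVP to limit clogging. Inject about 4 nL (200 cells) into 50 embryos per line.

At two hours, exclude any with circulating cells (perivitelline injections only). Keep at 34 °C and count tail foci blind three days later, checking they're cell-sized because dye debris also glows. Repeat across three clutches, and check approvals before passing five days post-fertilization.

If your subline is uncloned, leftover parental-like cells could seed foci too. Before crediting the invasive cells specifically, use a distinguishing heritable marker to compare their share of the inoculum and foci.

Practice on spare embryos first, calibrating drop size in mineral oil.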